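Fluorescence from frozen and thawed leaves is supposed to identify cereals that will survive winter. It works better with leaves picked after weeks of frost than with freshly hardened ones, possibly because natural freezing alters their photosynthetic membranes.

A division assay on adult rat insulin-producing cells has a similar dependence. Glucocorticoids stimulate fresh cultures, but can fail after a week without serum, for unknown reasons. Both tests partly measure what their specimens have already been through.

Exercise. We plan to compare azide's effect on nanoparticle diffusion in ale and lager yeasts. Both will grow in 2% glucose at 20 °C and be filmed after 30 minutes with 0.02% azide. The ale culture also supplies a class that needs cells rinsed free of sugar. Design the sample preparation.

Solution. One culture has an opportunity for extra handling before the test. Like the frost or the week in culture, that rinse could leave a lasting state, which would be read as a strain difference.

In laboratory budding yeast, direct azide slows messenger RNA particles by about 60%, but the same dose in glucose after washing by about 30%, probably through weaker cytosolic acidification. We should suspect that rinsed ale yeast would seem less sensitive.

Delivery must therefore be controlled like dose. Withdraw the ale sample before any rinsing, and dose both log-phase cultures directly at the same medium pH. To learn whether the route matters for these particles, also wash part of each five times before dosing. Compare diffusion and cytosolic pH, with azide-free controls for each route.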